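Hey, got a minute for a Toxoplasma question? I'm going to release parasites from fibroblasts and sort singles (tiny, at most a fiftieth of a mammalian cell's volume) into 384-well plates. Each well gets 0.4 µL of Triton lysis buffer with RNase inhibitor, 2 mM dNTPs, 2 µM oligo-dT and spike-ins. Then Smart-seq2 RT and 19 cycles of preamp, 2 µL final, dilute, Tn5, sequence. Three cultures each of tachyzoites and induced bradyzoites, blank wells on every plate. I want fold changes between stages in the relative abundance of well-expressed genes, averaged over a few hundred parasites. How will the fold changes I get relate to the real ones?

Smart-seq2 copies polyadenylated RNA and amplifies it with one common primer, so each gene's capture and amplification bias is about the same in both stages and mostly cancels in a ratio. Such a small reaction makes me think about reagents running out, but your input is tiny too. You have 0.8 pmol of oligo-dT, about 5 × 10¹¹ molecules, against roughly tens of thousands of mRNAs per parasite. Even perfect doubling for 19 cycles would turn roughly 0.01 to 0.02 pg of mRNA into only around 10 ng of cDNA, while your dNTPs could make hundreds of nanograms. That leaves plenty of headroom.

So your fold changes should track the real ones closely in both direction and size, without meaningful compression. A true fourfold change in relative abundance should come out near fourfold. Individual parasites will show dropout and amplification noise, but for well-expressed genes that largely averages away over a few hundred cells. Normalise for library size, pool within each culture, and use the three cultures per stage as your replicates.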